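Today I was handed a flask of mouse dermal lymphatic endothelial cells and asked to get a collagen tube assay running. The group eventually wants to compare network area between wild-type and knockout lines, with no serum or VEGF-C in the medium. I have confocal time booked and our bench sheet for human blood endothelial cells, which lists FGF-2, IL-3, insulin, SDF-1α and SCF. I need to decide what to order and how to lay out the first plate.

I doubt the bench sheet will be enough. Human dermal lymphatic cells on those factors mostly make cords that look as though they are falling apart. If mine do likewise, both genotypes could fail and tell me nothing about the gene.

What gets the human cells to branch and open lumens within 48–72 hours, free of VEGF-C and phorbol ester, is four drugs present from the beginning. So I will order forskolin, SB239063 and tubacin to use at 10 µM apiece, and IBMX to use at 100 µM.

I will cast 2 million cells/mL in 2.5 mg/mL collagen I, wait half an hour, and feed straight away with factors plus drugs. The same mixture goes on fresh at 48 hours, and I will fix at 72.

I cannot assume this transfers to mice, as even the human evidence is mainly pictures from one lab. My first plate will therefore hold wild-type cells with and without drugs, filmed from seeding. I want to see hollow CD31-stained cross-sections before trying knockouts, and I must remember that the drugs could hide a stability defect.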